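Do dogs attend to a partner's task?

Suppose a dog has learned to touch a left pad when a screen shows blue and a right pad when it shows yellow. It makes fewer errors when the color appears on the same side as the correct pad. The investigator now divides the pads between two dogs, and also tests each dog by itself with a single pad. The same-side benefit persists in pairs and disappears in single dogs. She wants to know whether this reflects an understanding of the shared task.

The answer depends on what the single dog does when the other color appears. It ought to wait, but nothing in its education has rewarded waiting. If it touches the pad every time, it is right on half the trials at each location, given a balanced design. Subtraction then gives zero, whatever the dog perceives.

Always inspect two proportions for every dog in every condition: touches on its own color and touches on the other. The first should be clearly higher. When both approach 100%, teach the task as go/no-go. Present colors centrally, begin with trials on which mistakes are impossible, and pay for correct restraint as well as correct touches. Build the pause from about a second to the whole response window. Then repeat the solo and paired tests, watching that restraint holds.

A benefit that now appears in single dogs needs no partner to explain it, although dogs might still represent partners. Laboratories have obtained differing results, and earlier training may carry over, so establish the pattern in your own animals.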